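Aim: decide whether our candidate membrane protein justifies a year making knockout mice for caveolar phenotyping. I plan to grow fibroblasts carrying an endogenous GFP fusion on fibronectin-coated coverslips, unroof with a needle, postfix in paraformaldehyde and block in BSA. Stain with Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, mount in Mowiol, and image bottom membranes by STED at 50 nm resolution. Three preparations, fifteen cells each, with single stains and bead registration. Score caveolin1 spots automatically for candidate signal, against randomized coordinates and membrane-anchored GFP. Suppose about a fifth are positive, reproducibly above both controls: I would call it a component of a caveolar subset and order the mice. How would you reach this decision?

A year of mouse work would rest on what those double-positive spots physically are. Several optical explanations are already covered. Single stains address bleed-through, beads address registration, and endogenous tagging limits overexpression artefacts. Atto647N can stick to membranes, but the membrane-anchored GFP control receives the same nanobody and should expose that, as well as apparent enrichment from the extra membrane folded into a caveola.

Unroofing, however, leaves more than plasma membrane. Most cytosol and free vesicles wash away, but coats attached to the membrane stay. Which of those lie close enough to a caveola to be confused with it? Clathrin-coated pits and flat lattices are plentiful on the bottom membrane, recruit many proteins, and often adjoin caveolae. A caveola is at most about 100 nm wide, so at 50 nm resolution a protein on a clathrin rim could spill into the caveolin1 spot next door.

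Would your controls notice? Randomizing coordinates destroys that adjacency, and membrane-anchored GFP does not concentrate at clathrin, so such a protein could beat both in every preparation. Only caveolae with a clathrin neighbour would score positive, which could look just like a subset of one fifth. The two explanations do make different predictions, because a real component should also appear on caveolae far from clathrin.

I would add anti-clathrin heavy chain as a third STED colour in the same samples and score caveolae individually, separating those near a clathrin edge from those beyond about 100–150 nm and varying that cutoff. Order the mice only if the signal stays above both controls on the distant caveolae. Overlap found only beside clathrin leaves the claim unproven.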